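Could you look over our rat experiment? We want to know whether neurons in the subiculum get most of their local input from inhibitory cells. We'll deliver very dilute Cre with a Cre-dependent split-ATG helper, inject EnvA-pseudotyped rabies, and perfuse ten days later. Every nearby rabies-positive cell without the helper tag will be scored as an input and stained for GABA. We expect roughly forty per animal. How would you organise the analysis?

Add a few rats without Cre, using identical virus lots, doses and ten-day survival. In mouse dorsal hippocampus, a small helper dose can give up to about 20 local rabies-labelled cells without Cre. Lacking clear tag staining, they pass for inputs. That figure may not carry over to rats, so measure yours. Subtract the highest local control count from both your GABA-positive count and your local total, then recalculate the share as a conservative test. Claim an inhibitory majority only if it remains above half.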